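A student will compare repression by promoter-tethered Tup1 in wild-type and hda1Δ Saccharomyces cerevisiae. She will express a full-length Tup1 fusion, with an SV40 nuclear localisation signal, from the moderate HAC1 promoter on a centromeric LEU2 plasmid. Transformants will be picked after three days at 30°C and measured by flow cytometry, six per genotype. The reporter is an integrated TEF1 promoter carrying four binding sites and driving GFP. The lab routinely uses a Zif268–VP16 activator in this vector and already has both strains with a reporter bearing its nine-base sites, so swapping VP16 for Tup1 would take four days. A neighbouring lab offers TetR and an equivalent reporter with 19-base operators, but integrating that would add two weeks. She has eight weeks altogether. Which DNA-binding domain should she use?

Zif268 is quick and already works in this vector, so I need a real reason to spend two more weeks. The localisation signal should simply get either fusion into the nucleus. A moderate promoter on a centromeric plasmid limits the risk that excess Tup1 titrates Cyc8 or other partners, and that risk applies to both domains anyway. Leucine selection is also common to both. Either protein might obstruct the TEF1 promoter just by binding, so that does not separate them.

Where else will each domain bind, though? A nine-base site occurs by chance about ninety times across both strands of a 12 Mb genome at equal base frequencies. The GC-rich Zif268 site will be rarer in yeast, but near matches add many more. A 19-base operator should have essentially no chance matches. Zif268 could therefore carry Tup1 to native promoters, and Tup1 oligomerisation could strengthen binding at weak sites.

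Does the routine use of the VP16 fusion reassure me? Only partly, because tolerating stray activation says little about tolerating repression of genes needed for growth. If that repression depends on Hda1, the burden could differ between precisely the strains she is comparing. Picking colonies at three days could then favour transformants with weakened expression, and different growth rates would alter GFP dilution. Either could pass for a genotype effect on repression. I can't predict that this will happen, but normal-looking colonies would not fully exclude it, whereas two extra weeks still leave her more than five for the experiment.

She should use TetR. I am fairly confident it is the better choice, although Zif268 might well have worked. She should include TetR without Tup1 in each genotype and express repression relative to that, so that promoter obstruction and any direct effect of hda1Δ on the reporter are accounted for.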